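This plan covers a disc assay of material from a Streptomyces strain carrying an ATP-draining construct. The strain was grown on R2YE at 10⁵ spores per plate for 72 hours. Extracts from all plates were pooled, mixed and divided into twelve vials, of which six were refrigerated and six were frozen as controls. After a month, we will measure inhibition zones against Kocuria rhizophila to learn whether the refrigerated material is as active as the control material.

Heavy plating matters when separately grown strains are compared, because crowding can switch on the control's antibiotic production. Reports of that effect are mixed, and anyone comparing strains should check it at 10³ to 10⁵ spores. Our vials all come from one pool, so culture density cannot mask a storage difference, and the standard assay will proceed.

We will load equal volumes, place both treatments on every indicator plate, and fit diameter against log₁₀ concentration for a dilution series. With slope b and refrigerated minus frozen diameter Δd, we will report relative activity as 10^(Δd/b), with a confidence interval.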